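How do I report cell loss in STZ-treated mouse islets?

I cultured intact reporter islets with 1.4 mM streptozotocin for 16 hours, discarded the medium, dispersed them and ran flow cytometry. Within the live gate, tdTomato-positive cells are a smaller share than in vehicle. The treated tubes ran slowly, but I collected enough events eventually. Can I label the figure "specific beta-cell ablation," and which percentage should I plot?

Streptozotocin is selective in cultured islets only over a narrow range, despite its uptake through GLUT2. Over 16 hours, expect selective beta-cell loss near 1 mM and death of almost all cells by 1.5 mM. Your dose is close to the latter, and shares within a live gate can shift even while both populations are dying.

Repeat with vehicle and 0.5, 1.0 and 1.5 mM fresh drug, using 70–100 rested islets each. Keep the medium, since dead cells shed into it, and pool it with the dispersed islets. Use a viability dye brighter than beta-cell autofluorescence. Exclude debris, then count living beta, living non-beta and dead cells. Leave the dead unassigned, because they lose tdTomato.

Plot this for each type:

Relative survival = living percentage of all cells after treatment / living percentage of all cells in vehicle.

Include dead cells in both totals, and check recovery with beads. Your label is justified only if beta-cell survival drops while non-beta survival stays near one. Those guide doses come from one laboratory, so trust your own titration.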